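A solvent's job in a drug experiment is to get an insoluble compound into the animal. Yet a common mixture, DMSO with polyethylene glycol, can itself curb bacteria and inflammation. Infected mice given only solvent are already partly treated, and the drug's advantage looks smaller than it is.

Researchers studying how RNA is cut and rejoined judge short sequences against a supposedly neutral one. If that standard contains an overlooked signal that suppresses a cutting site, real suppressors seem inactive beside it. In both fields, the control does some of the treatment's work.

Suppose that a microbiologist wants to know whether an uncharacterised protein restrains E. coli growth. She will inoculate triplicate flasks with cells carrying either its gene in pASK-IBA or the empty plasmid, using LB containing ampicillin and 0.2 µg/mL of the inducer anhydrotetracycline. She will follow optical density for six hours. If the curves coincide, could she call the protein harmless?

Her only baseline has also undergone an intervention, and two matching groups may both be affected. The induced empty plasmid corresponds to the solvent and the neutral sequence. If it slows growth, she could clear a protein that really is inhibitory, so matching curves would leave her question open.

Anhydrotetracycline supplied from the start can in fact slow E. coli carrying such an empty vector. The mechanism is unknown, and plasmid-free cells don't show it. Unlike a solvent or sequence, however, this control can be repaired by timing. She should grow the cultures to an OD600 of 0.5, split them, and only then give half the inducer and half its solvent. Once the empty vector's two curves are seen to overlap, she can ask whether induction slows the strain making her protein.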